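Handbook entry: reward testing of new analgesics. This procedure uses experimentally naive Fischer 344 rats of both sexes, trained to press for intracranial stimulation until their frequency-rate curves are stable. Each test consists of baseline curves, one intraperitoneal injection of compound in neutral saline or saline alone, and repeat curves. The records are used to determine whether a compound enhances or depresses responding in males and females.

1. Review what is injected. Lactic acid challenges need calibrating by sex, because females of this strain may require a third of the male concentration and stay depressed for weeks after the full strength. Evidence is slim and mixed among labs, so pilot that before ever adding acid.
2. Use the same mg/kg dose series in both sexes here, because these rats receive no acid and there is no painful challenge to match.
3. Counterbalance doses with ordinary washout to limit order effects.
4. Compare changes from baseline against saline, including sex as a factor, because differences in drug response are part of the answer.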